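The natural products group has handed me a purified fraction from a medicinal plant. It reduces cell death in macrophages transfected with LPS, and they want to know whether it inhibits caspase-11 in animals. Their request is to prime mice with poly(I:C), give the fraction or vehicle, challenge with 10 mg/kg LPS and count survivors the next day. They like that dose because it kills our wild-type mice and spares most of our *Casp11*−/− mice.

Their dose shows that death needs caspase-11, but it may need TLR4 as well, even after priming. A fraction that merely blocks TLR4 would then look like a success. I need a challenge that is lethal without that receptor.

1. I will prime with 10 mg/kg poly(I:C) intraperitoneally and give ultrapure *E. coli* O111:B4 LPS by the same route seven hours later. The diluent will be PBS, since the insulin in Opti-MEM makes tiny doses lethal through hypoglycemic shock requiring TLR4 and complement.

2. The pilot matters most. With our own LPS lot, I will try doses around 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice. I want the lowest dose that reliably brings *Tlr4*−/− mice to humane endpoints, provided *Casp11*−/− mice still fare better. I won't reduce it to save more of them. If no dose does both, survival cannot isolate caspase-11 here.

3. I will watch beyond 48 hours. Wild-type mice succumb in about a day, but *Tlr4*−/− mice can take two, so a next-day count confuses delay with rescue.

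4. I should expect only about a quarter of *Casp11*−/− mice to survive, and a selective inhibitor should at best match those run alongside it. Detecting 25% against zero with 80% power takes roughly 25–30 mice per group. I will size a log-rank comparison from pilot survival times and record body temperature too.

5. I will compare fraction with vehicle in both wild-type and *Tlr4*−/− mice, adding an inactive analog if the chemists have one. Protection without TLR4 is the result to look for. It could still reflect action on gasdermin D, so I will request binding or enzyme assays.

The 25 mg/kg figure rests on thin evidence, which is why our pilot decides. Even then, death will depend only partly on caspase-11, and the calibration won't transfer to unprimed mice, LPS priming or live infection.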